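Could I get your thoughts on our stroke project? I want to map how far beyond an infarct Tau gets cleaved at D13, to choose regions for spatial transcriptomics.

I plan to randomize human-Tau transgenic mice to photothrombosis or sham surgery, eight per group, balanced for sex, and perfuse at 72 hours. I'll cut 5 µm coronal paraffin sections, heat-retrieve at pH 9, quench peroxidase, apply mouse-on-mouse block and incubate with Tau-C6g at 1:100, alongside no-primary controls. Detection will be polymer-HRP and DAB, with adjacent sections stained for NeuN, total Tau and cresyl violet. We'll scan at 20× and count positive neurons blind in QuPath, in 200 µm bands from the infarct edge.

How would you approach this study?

DAB marks wherever peroxidase activity ends up, and several things near an infarct could put it there without Tau cleavage. Blood supplies peroxidase activity, while a leaky barrier admits mouse IgG that injured neurons can take up and an anti-mouse polymer can detect. Perfusion, quenching and mouse-on-mouse blocking reduce these signals, and the no-primary controls on lesioned sections should reveal what remains. Neuronal loss or Tau depletion could hide positives, but adjacent NeuN and total Tau sections address that.

Binding by the primary antibody itself is less well covered. A cleavage-specific antibody recognizes a short sequence with a newly exposed end. At 72 hours, injured tissue contains many protease-generated ends and denatured proteins that are scarce in shams. If Tau-C6g binds one of these, staining could be neuronal, strongest at the infarct edge and absent from both sham and no-primary sections. The expected map could therefore appear with no D13 cleavage at all. Total Tau staining would not settle this, since most neurons contain Tau. Weak binding to intact Tau accumulating in stressed cell bodies could produce a similar gradient.

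This matters because spatial transcriptomics would find injury responses in the selected regions either way, appearing to support the map. Cross-reactivity is not established, but the present controls cannot exclude it.

The study should keep its design, with two checks before regions are chosen. First, stain identically processed 72-hour infarcts from a few Tau-knockout mice lacking the transgene, where the signal should disappear. Second, confirm on lesioned transgenic sections that a peptide bearing the cleaved end blocks staining while an uncleaved peptide spanning D13 does not. Passing both would justify fairly high confidence in the map. Without them, there is a material risk of mapping general injury as Tau cleavage.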